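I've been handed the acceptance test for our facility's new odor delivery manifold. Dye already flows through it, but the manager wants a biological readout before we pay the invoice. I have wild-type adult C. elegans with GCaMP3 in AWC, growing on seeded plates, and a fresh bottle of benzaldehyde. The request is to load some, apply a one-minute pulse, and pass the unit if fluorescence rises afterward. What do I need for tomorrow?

My detector has to be capable of responding. Adults taken directly from food will probably give a flat mean, since feeding can shut the removal response down altogether. I could end up rejecting a perfectly good manifold.

So I need unseeded plates and a timer. Other labs' experience is mixed, and I don't know the necessary wait. I'll check separate batches on our established rig at 0, 15, 30, 60 and 120 minutes off food, loading included, against buffer-only switches. Then I'll test the manifold at the shortest interval that works dependably.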